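Dear student,

Two checks that can be defeated by one fault will agree whenever that fault strikes.

Conventional optical scans of the eye register only one polarization of light. Collagen alters polarization, so intact tissue beside the optic nerve can look like a gap. Neighbouring slices show the same gap, because all were recorded through the same optics.

Likewise, videos of airway cilia can show both brisk beating and a sizeable moving area after a chemical has killed most of the tissue. Both figures come from flickering pixels, possibly caused by drifting debris. In each case the confirmation inherits the original weakness. Now to your plan.

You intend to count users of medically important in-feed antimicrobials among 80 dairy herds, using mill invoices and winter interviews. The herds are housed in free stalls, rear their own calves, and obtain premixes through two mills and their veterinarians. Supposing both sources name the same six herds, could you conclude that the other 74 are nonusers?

Your interview could be another slice through the same optics. A premix sold by a veterinarian leaves no mill invoice, and producers can omit it too, perhaps forgetting a short treatment. Your sources fail for different reasons, but on the same purchase, so some of the 74 could be wrongly cleared.

Perfect agreement can conceal roughly half the users, although that figure is too uncertain to correct by. Write "at least six herds", and explain that direct veterinary supplies may be missing. To go further, obtain prescriptions and sales from every practice serving all 80 herds, including handwritten prescriptions and older ones still valid. Trace each to a delivery, a clinic sale or no purchase, and count every herd with a purchase or reported use.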